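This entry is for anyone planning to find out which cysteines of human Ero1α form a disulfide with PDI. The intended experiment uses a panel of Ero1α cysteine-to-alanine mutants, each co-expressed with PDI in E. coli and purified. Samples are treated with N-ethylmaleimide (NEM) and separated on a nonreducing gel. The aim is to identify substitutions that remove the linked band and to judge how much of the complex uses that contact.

1. **Begin with two equal loads of the parent complex.** Reduce one to estimate the partner ratio, and leave the other unreduced after NEM to estimate linkage. Agreement would justify the routine method. With Ero1α–PDI, expect about equal amounts of the partners but under a fifth running linked.

2. **Record that linkage as a floor.** This matters most, because taking it as the true bonded share could make a principal contact look like a side reaction. Nor can you substitute the ratio, since proteins can co-purify without a bond. Extra NEM or time is reported not to close the gap.

3. **Make PDI C56A and PDI C400A separately.** Each lacks one resolving cysteine, whose job is to release disulfide-linked partners. Co-express ERp57 to lessen the risk of misfolding.

4. **Process mutant and wild-type complexes together.** Use 20 mM NEM for 10 minutes at room temperature, then nonreducing SDS buffer at 95°C for 5 minutes. Matched handling lets you attribute differences to the substitution.

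5. **Select by band position.** C400A gives a complex that migrates like wild type and is about nine-tenths linked. C56A gives a faster, non-native species with Ero1α and is unsuitable for mapping. The C400A value does not measure wild-type bonding, because the mutation may hold a normally temporary bond in place.

6. **If PDI mutants are unavailable, try an acid quench first.** Follow it with alkylation in denaturant. Include routinely prepared samples, because this approach has yet to be shown to work for Ero1–PDI.

7. **Screen the Ero1α panel with both wild-type PDI and C400A.** Loss of a strong band is easier to judge than loss of a faint one. Include reduced lanes to reveal changes in association, and keep the ratio, wild-type floor and C400A value in separate columns. Take forward as candidate contacts the cysteines whose replacement removes the linked band in both backgrounds.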